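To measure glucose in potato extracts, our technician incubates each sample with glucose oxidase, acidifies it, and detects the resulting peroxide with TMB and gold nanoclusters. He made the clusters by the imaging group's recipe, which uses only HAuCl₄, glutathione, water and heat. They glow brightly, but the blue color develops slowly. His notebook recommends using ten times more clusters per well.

Extra clusters would spend gold to compensate for a slow catalyst. The imaging recipe runs near pH 2, and a bright glow is no guide to peroxidase activity. He should add seven moles of NaOH per mole of gold, confirm a pH around 10, and only then heat at 70 °C for 24 hours. Expect roughly thirtyfold higher cluster activity, with color development still at about pH 3. That figure is provisional and the complete glucose assay may gain less, so he should compare calibration curves from both batches using equal gold.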